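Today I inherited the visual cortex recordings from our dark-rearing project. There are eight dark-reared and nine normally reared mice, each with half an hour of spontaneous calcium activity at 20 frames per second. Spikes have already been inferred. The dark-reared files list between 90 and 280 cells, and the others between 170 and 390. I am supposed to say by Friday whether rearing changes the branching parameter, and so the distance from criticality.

The natural first move is to put every cell into multistep regression, since it is said to tolerate subsampling. But that promise concerns spikes missed at random. I have the same cells throughout, pooled into 50 ms frames, and together those conditions can drag m down, badly below about 100 cells. I could mistake a lower cell yield for an effect of darkness.

So I will first plot m against cell count for each stationary recording. That means drawing many random subsets per size, regressing their summed activity A(t+k) on A(t), and fitting the slopes to b·m^k over common lags. With rearing labels hidden, I will pick one count on the plateau, probably at least 125, and average repeated draws there. Mice below it get excluded and tallied by group. Cutting everyone to 90 is tempting, but the bias varies with true m and need not cancel.

Matching has not itself been validated, so I will repeat the comparison at other counts, including 90. My values will be probable lower bounds.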